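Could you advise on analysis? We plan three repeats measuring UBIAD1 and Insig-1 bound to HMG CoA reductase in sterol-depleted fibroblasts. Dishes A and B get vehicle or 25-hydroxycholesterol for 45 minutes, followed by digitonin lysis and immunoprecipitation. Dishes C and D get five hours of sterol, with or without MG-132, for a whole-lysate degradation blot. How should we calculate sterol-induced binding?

A stabilising drug in a binding study makes me check which samples receive it, because anything applied to living cells to ease a measurement can move the quantity measured. MG-132 pretreatment can lower UBIAD1 binding even as reductase and Insig-1 recovery improve, and no calculation would repair that.

It can do so only if the cells supplying the precipitate meet the drug. Yours come from A and B, which get a short stimulus and no inhibitor, so the ordinary analysis holds.

Subtract background from each band, and divide each partner's signal by the reductase precipitated in that lane. Then divide B's ratio by A's within each repeat, and report the three fold changes with their spread. Expect both partners to rise with sterol.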